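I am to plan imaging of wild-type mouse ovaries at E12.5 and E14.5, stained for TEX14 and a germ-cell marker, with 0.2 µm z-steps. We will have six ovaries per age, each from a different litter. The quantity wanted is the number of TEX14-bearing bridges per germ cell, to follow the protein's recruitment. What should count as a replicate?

Most people would worry about skipping tiny bridges between slices, but these steps sample a 1 µm ring several times.

One marker across two ages does resemble a setup for undercounting. That happens when a total includes forms that the detector cannot see. TEX14 reaches only about half of bridges by E12.5, against about 90% by E14.5, so a total needs RacGAP, or maturation will pass for growing connectivity.

But I have no such total to estimate. A bridge without TEX14 falls outside my quantity by definition, and the protein's arrival is what we want to see. I will keep the stain, count patches and complete rings, and report TEX14-positive bridges per germ cell, with each ovary as one replicate.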